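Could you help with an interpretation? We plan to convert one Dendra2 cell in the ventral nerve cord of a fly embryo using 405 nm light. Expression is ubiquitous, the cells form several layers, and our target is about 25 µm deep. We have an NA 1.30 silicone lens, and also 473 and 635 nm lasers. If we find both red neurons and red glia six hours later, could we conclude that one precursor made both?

I'd want to know first how many cells were red at the start. You are selecting one object from a stack by shining light through the whole stack. When absorbing that one colour is enough to leave a permanent mark, focusing gives only loose control over the depth at which marks appear.

In crowded zebrafish tissue, violet light converts cells on either side of the focal plane, and I suspect it would in your embryos. A neuronal precursor lying over a glial one could then give exactly your result, and you would credit one cell with two fates.

Try priming Dendra2 with blue light and converting it with red. An unmodified confocal can do this, without optics to separate the beams. With your aperture, the converted layer in gels is about 4–8 µm thick at depths of 20–50 µm, probably because conversion needs both beams in one place. Fly cells can be small enough for even that to include a neighbour, so test it on spare embryos.

Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm simultaneously, at about 2 µs per pixel, keeping the scan inside the cell's outline. Take a z-stack immediately. Side views should show just one red cell, and only embryos that pass that check should enter your lineage analysis.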